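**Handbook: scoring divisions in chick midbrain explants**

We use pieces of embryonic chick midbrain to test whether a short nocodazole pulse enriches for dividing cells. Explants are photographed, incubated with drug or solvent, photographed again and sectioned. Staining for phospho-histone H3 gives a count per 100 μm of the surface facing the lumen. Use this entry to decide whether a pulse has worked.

1. **Trace the luminal contour between the same landmarks in both photographs**, following the cutting direction. Losing microtubules can flatten a neuroepithelium and spread its cells. Lengthening by a quarter cuts density by a fifth, enough to conceal real enrichment.
2. **Divide the drug group's final/initial length ratio by the solvent group's.** This factor, s, excludes changes caused by culture alone.
3. **Multiply every treated density by s before judging the pulse.** This restores the count to the length it would have occupied without the drug.
4. **Look for a thinner wall and larger ZO-1 outlines en face.** Findings differ among labs, and chick may behave differently from mouse. If the outlines indicate equal widening in both directions, use s² for sections of constant thickness, since cells also spread out of the section.
5. **Record raw density, s and adjusted density with their uncertainties.** Error in s can swallow a small difference.
6. **Accept enrichment only if the adjusted value clearly exceeds control.** Explaining a failure requires live imaging, because the drug can hinder both nuclear arrival and mitotic exit.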